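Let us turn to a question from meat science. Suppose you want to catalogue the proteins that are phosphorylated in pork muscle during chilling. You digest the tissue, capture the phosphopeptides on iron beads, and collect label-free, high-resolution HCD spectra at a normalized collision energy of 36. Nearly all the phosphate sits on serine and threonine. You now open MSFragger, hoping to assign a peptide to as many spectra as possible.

Should you allow for phosphate staying on, falling off, or both? Both sounds prudent, and at an energy of 25 it costs little. Here, however, so little stays on that searching only for loss wins, by around 15% without labels and a few percent with TMT. So use labile mode with no variable phosphate. Give it offsets of zero, one, two and three times 79.96633 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder. Even three phosphates need just one offset, because once they leave, their total mass suffices.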